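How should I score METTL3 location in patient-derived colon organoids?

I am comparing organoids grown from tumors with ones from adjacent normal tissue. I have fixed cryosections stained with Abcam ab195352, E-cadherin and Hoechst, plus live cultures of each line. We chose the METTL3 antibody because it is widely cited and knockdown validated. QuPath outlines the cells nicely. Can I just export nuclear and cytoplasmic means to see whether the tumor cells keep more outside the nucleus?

An intensity ratio reflects protein distribution only if the antibody detects both compartments about equally well. Yours labels nuclear METTL3 in immunofluorescence but misses most of the cytoplasmic pool, a failure that knockdown validation cannot expose. Tumor and normal could both look strongly nuclear despite a real difference, whatever your QuPath settings.

Cut fresh sections and use Proteintech 15073-1-AP. Set its concentration using METTL3-depleted material, making sure cytoplasmic signal falls along with nuclear signal.

Then separate your live organoids into nuclear and cytoplasmic fractions and blot them beside total lysate, checking for cross-contamination. The Abcam antibody does see both pools on denaturing blots. Material with a clear cytoplasmic band becomes your positive staining control. Tagged METTL3 in depleted cells, fixed identically and stained for the tag, is a useful second reference.

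When those agree, export both means and compute (nucleus − its background) / (cytoplasm − its background). Show the separate values as well.

The evidence is limited to one laboratory and may not transfer exactly to organoid sections. Do not assume antigen retrieval will fix the original stain.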